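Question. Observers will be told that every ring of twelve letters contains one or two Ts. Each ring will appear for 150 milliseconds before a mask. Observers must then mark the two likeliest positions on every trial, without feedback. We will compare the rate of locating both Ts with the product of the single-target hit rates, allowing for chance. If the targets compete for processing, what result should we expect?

Model answer. The prediction is built from measured performance, so anything that selectively helps the reference trials could manufacture a gap. Announcing "one or two" does this in self-terminated search: people prolong the hunt until they have one target, then may abandon it, lifting single-target accuracy alone.

That requires control over when to give up. These observers have none. The mask ends every view at the same moment, too soon for a useful eye movement, and two responses are compulsory whatever has been seen. Knowing that a T is present buys neither extra looking nor extra guesses.

Competition should therefore make joint detection fall below the independent prediction. Keep the instructions, make the planned allowance for chance with a model of independent, noisy detection that includes the spare mark on single-target trials, and interpret only the remaining shortfall as a cost of handling two targets.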